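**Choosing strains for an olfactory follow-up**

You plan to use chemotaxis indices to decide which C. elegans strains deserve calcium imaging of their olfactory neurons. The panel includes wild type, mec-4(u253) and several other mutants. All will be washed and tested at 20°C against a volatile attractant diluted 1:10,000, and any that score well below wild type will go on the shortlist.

The standard assay offers odorant as soon as the worms are plated, but washed mec-4(u253) spends about the first 15 minutes in clumps. This could earn it an undeserved place on the shortlist if the gradient fades meanwhile. It could also leave its final index untouched. Watch the other mutants after washing before assuming that they spread promptly.

**Procedure.** Put the whole panel on one delayed schedule, which is workable though not established as an improvement. Plate the worms without odorant or azide and draw off excess liquid. Check for dispersal after 15 minutes, and try a longer wait throughout the panel if clumps persist. Apply 1 µL each of diluted odorant and ethanol on opposite sides, then 1 µL of 1 M sodium azide per spot 5 minutes later. After a fixed interval exceeding 2 hours, count paralyzed worms in one field at each spot.

**Decision.** Calculate (odor − control) / (odor + control), and check solvent-only plates for side bias. Shortlist strains that score low on this schedule with plenty of worms trapped.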